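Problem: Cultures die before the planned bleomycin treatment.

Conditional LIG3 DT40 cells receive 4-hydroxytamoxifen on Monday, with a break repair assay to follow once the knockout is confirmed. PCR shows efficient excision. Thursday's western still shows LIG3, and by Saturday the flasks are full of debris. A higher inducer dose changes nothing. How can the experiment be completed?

Cause: This pattern arises because ligation activity disappears well before the western signal. Extracts are nearly inactive by days 2 to 3, and death begins around day 4. The lingering band could be inactive protein or antibody cross-reactivity.

Remedy: Schedule bleomycin by extract activity.

1. Collect treated and untreated cells daily and at day 3.5, measuring apoptosis each time.
2. Freeze and thaw three times in hypotonic buffer, extract with 500 mM KCl, clarify, and dialyze.
3. Give 0.5 to 2 µg of extract one hour at 25°C to join 50 ng of sticky-ended plasmid in ligation buffer. LIG3 dominates this reaction, so skip immunoprecipitation.
4. Deproteinize, run a gel, and divide joined DNA by joined plus linear DNA.
5. Treat cells when joining is minimal and apoptosis is still low, probably Thursday, whatever the blot shows.

Cellular repair may remain normal through LIG4 and LIG1.

Caution: The mismatch rests on one system and one antibody, and findings elsewhere vary. Confirm it by blotting and assaying the same samples.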